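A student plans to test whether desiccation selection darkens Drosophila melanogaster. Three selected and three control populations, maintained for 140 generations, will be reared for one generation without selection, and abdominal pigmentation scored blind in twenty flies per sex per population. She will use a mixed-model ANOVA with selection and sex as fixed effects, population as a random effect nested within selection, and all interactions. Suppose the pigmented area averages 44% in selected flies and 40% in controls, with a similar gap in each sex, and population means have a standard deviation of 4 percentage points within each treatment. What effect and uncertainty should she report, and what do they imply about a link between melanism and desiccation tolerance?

I first need to identify what was independently selected, and that is the population. There are 240 flies but only three populations per treatment. Her nested model respects this by testing selection against variation among populations, with four degrees of freedom. The standard deviation of 4 already includes fly sampling noise, so the standard error of the difference is 4 times the square root of 2/3, or about 3.3 percentage points.

I wonder whether retaining non-significant interactions could change the result. In this balanced design, selection is tested against populations within selection, while sex and selection-by-sex are tested against the sex-by-population term. Pooling terms might shift the sex tests, but it leaves the selection comparison resting on the same six means. Its standard error would have to fall to about 1.4 to reach significance, and dropping interactions won't do that. I would keep her model.

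My other concern is reading a non-significant result as evidence of no effect. With a critical t of 2.78, the margin is about 9 points, more than twice the observed gap. The upper limit would be roughly a third more pigmented area than the controls have, so substantial darkening remains possible.

I would have her report that selected flies averaged 4 percentage points more pigmented area, with a standard error of 3.3 and a 95% confidence interval of about −5 to +13, giving F(1,4) = 1.5 and p of about 0.29, with a similar gap in both sexes. The analysis is sound, but the result neither demonstrates that desiccation selection darkens flies nor rules out a link between melanism and tolerance. A gap this size could readily arise from drift and other variation among populations. Narrowing the interval would chiefly take more independent populations, while showing that melanin itself protects would require manipulating pigmentation and measuring water loss or survival.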